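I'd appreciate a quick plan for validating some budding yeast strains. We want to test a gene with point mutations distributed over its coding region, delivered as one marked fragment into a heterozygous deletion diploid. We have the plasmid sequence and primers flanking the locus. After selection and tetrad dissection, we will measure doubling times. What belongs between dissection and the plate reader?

Read the full allele by sequencing genomic DNA from each haploid you will measure, and match every mutation to the plasmid. Selection and flanking PCR establish only the marker's position. For one *CDC24* fragment design, integrants pass both yet give haploids missing one or both of the two most 5′ substitutions. This isn't established for other genes, but a normal doubling time cannot speak for a mutation that is absent. If sites repeatedly drop out, you can supply the allele on a centromeric plasmid and sequence those haploids too. Load the reader with fully confirmed strains.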